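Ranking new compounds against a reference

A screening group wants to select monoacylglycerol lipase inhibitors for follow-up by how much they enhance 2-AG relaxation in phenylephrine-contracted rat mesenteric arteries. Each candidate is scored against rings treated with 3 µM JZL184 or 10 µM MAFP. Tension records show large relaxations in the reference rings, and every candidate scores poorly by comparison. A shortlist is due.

**Possible cause:** At these concentrations, the references can relax arteries themselves, inflating the benchmark.

**Remedy:** Repeat with 300 nM JZL184 or 30 nM MAFP, applied 40 minutes ahead of 2-AG. Both act covalently, and this exposure suffices for enhancement. Do not simply restore tension with more phenylephrine, because the interference remains.

**Check:** The onset of direct relaxation is not well defined. Test every reference and candidate alone against vehicle on contracted rings throughout a normal run. Dilute any that reduce tone, then collect fresh curves and rank again.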